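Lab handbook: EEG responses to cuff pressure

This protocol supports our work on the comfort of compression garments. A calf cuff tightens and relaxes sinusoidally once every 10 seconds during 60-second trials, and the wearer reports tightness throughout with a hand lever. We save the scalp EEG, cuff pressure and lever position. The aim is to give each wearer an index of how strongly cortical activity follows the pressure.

These recordings mix the sensation of pressure with the work of reporting it, and both repeat on the cuff's schedule. Reporting can create peaks at 0.2 and 0.3 Hz with little change at 0.1 Hz. The customary harmonic sum could therefore count lever work as sensation, so our index uses the fundamental only.

1. Run the same pressure cycles with the hand resting and no rating required. This is the essential control for deciding which peaks need the task.
2. Keep the high-pass setting at or below 0.02 Hz, because ordinary settings can weaken the signal. Choose the reference and electrodes beforehand to avoid selecting noise.
3. Look for short deflections, for example when the cuff first grips. Repeated every cycle, they can imitate a slow oscillation.
4. Remove them in the same way in every condition. Smooth the trial s0 with a 0.5-second moving mean to make s1. Pass s1 through a 2-second median filter and a Gaussian filter (1-second full width at half maximum) to make s2. Retain s0 − s1 + s2. Match the windows to the deflections, but keep them far shorter than 10 seconds to spare the slow wave.
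5. Fourier transform all six cycles of each trial without padding, so that 0.1 Hz falls on a bin. Average log power over trials.
6. From the value at 0.1 Hz, subtract the mean of the values 1/60 Hz to either side. This corrects for background activity and gives the index.
7. Calculate |mean(exp(iφ))| from the trial phases at 0.1 Hz to assess consistent timing. Require coherence above a random-phase null and indices above zero across wearers. Otherwise record "no reliable response," however tall the harmonics are.
8. Contrast lever and resting runs frequency by frequency. Accept only harmonics that persist at rest, using their resting values. If resting runs are missing, list harmonics separately as possibly task-related and mark the index provisional.

Support for this approach is thin and comes from heat and sound, so use step 8 to check whether rating also changes the fundamental for pressure.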